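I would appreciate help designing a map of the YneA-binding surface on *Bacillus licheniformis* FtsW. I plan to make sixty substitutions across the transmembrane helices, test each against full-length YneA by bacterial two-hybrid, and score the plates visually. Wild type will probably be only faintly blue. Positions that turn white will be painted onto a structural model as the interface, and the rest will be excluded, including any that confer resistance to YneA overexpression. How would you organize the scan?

Change the probe before screening, or your map may exclude the residues you most want. In *B. subtilis*, V204F and P206L weaken FtsW's association with the YneA transmembrane segment and eliminate visible septal recruitment of overexpressed YneA. Against full-length YneA, both look like wild type. The segment alone reveals the loss, so it is the first thing to try in your species.

1. Build the equivalent substitutions, and a few of your resistant variants, at the native locus. Image tagged YneA with an independent division marker under matched induction, and blot for fusion integrity and abundance.
2. Use truncations to find a stable YneA segment that reaches the septum alone. Accept one that localizes faintly or does not block division.
3. Pilot it against wild type and those variants, with full-length YneA and negative controls on the same plates.
4. If it distinguishes them, scan all sixty. Check that hits still make FtsW, and confirm key ones by co-immunoprecipitation in *B. licheniformis*.

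Paint positions that reduce segment binding as candidate interface residues, even where the full-length spot stays blue.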